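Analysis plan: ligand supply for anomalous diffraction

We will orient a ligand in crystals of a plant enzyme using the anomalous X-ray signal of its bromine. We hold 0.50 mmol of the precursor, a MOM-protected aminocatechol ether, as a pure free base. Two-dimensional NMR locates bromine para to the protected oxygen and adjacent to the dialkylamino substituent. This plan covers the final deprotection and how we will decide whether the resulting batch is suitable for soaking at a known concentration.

Principal risk. The experiment depends on keeping bromine on a highly activated carbon. Routine cleavage with HCl could yield some ligand bearing hydrogen or chlorine there. If either bound in the crystal, it would weaken the anomalous peak and could be mistaken for radiation damage.

Choice of acid. We will use HBr made from acetyl bromide and methanol. Acid is believed to detach bromine reversibly from rings this electron-rich. Chloride opens a route to chlorination, while bromide yields Br₂ and allows the original ligand to re-form. Merely shortening an HCl treatment would leave that route open.

Preparation. The precursor will be dissolved at 0.1 M in dry methanol and brought to −60 °C. Acetyl bromide will be added gradually to control the exotherm, at 0.30 mL per mmol, or about 4 equivalents. Stirring will continue for 30 minutes at that temperature and approximately 12 hours at ambient temperature. After conversion is confirmed, vacuum evaporation alone will furnish the hydrobromide. Hydrochlorides and other chloride sources are excluded, as are electron-rich scavengers, which could make bromine loss irreversible.

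Identity. We will extract three ion traces from LC-MS of the crude solid. These are the product's ⁷⁹Br ion with its equally intense partner, the chloro compound at minus 44 with a 3:1 pattern, and the debrominated compound at minus 78 without a halogen signature. Proton NMR will be supporting evidence only, since exchanging the halogen preserves the aromatic splitting.

Concentration. Elemental analysis will fix the number of HBr units per ligand, allowing for protonation of the aniline. Yields and soaking concentrations will use that formula weight.

Decision rule. These conditions have a thin evidence base, and their rationale is unproven. We will process 0.05 mmol first and commit the remainder only if cleavage is complete and neither side product is detected.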